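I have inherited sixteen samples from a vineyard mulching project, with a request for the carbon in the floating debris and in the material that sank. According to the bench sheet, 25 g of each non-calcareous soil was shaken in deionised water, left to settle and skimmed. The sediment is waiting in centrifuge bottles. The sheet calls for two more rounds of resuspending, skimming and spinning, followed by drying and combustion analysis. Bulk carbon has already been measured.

My first question is whether those extra rounds will cost me carbon. That would be a serious concern after sodium iodide or polytungstate. Those liquids saturate soil with sodium, and organic matter is mobilised as the salt is washed away. In that case I would dry the pellet unwashed and count the salt in its mass.

These soils have only been in deionised water. Nothing has loaded them with sodium, and there is no concentrated salt to dilute. The extra rounds serve to release trapped debris, so I will follow the sheet.

I will pool the skimmings for each sample, spin until the fines have settled, and dry both fractions to constant mass at about 50 °C. After weighing, grinding and analysis, each pool is its C concentration × its dry mass / starting dry soil mass. Plain water extracts a little soluble carbon from any soil, so I will make the routine check of summed pools against bulk carbon. I will label the results as water-floatable and sinking material.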